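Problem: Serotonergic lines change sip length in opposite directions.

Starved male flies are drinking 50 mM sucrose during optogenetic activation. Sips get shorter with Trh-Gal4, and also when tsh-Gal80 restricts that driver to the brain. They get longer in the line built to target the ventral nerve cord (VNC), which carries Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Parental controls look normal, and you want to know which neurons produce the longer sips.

Most people first reason by subtraction: the brain shortens sips, so the VNC must lengthen them. That requires the lines to divide the neurons cleanly. However, the flip-out can retain a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, and the SEL cells match sugar-responsive neurons in position. A small brain subset can act oppositely to the whole population, so the reversal does not settle the location.

1. Image the tagged effector in the behavioral genotype with serotonin co-staining. Count SEL and PLP cells across several flies, and treat them as included until shown otherwise.
2. Run all three genotypes together, allowing that the two restricted lines may share brain cells.
3. Test fed flies and flies starved for about 24 hours, since the effect may depend on hunger.
4. Give about two seconds of light on food contact, because VNC serotonin also slows locomotion. Titrate intensity, and include unlit siblings and illuminated genetic controls.
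5. Score sip duration and inter-sip intervals separately. For roughly normal data, use Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise use Cliff's delta, P(test > control) − P(test < control). Compare directions across genotypes and states.
6. Name every labeled group in the conclusion. If staining confirms the brain cells, attribute the longer sips in starved flies to the combined VNC, SEL and PLP population.
7. To narrow the claim, activate SEL neurons with a selective driver, or remove the residual brain expression and retest. Credit the VNC only if the effect survives with brain expression verifiably absent.

The evidence for this pattern is limited to males eating sucrose, and the SEL subtype is inferred from position alone. Feeding promotion by SEL cells and indirect effects of slower walking both remain hypotheses.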